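An inhibitor's effects seldom respect the boundaries of its catalogue description. The peptide GsMTx-4 blocks force-sensitive channels in clotting blood, but also dampens P2X1, a platelet receptor that builds clots. Researchers who assume that the receptor carries on normally can overestimate the role of force. Any neighbour presumed untouched may be hiding in the result.

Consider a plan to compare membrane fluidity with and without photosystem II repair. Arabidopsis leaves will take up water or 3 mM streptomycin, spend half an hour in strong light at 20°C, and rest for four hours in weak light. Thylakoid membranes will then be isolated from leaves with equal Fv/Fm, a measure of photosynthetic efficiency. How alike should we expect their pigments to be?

The neighbour this time is the enzyme that clears zeaxanthin, a pigment that can stiffen membranes. If clearance lags, stiffness due to pigment could be blamed on unrepaired proteins.

The analogy cannot give the direction, but in these leaves streptomycin is known to slow zeaxanthin epoxidation. Neither equal Fv/Fm nor the enzyme's nuclear gene rules that out. The influence seems indirect, possibly passing through blocked repair. On limited evidence, expect a de-epoxidation state about ten percentage points above controls. Measure it by HPLC at the end of illumination and at harvest, and report each preparation's value beside its fluidity.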